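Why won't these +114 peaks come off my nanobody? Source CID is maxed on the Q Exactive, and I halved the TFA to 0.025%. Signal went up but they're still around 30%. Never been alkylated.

They are most likely still TFA adducts. Even 0.025% is plenty to form them, and on Exactive-type instruments they can survive maximum source CID.

1. Try All Ion Fragmentation at its lowest energy, about 10 eV. The gas-filled collision cell can strip adducts that the source cannot. Proteins vary, so compare on and off, checking for fragments.

2. Return source CID to about 20 to 40 eV to limit fragmentation, and try the capillary at 300 to 320 °C.

3. If adducts remain, replace TFA entirely with 0.1% formic acid, or 0.05% difluoroacetic acid for better peak shape. Use fresh bottles, and flush the lines and column. TFA lingers, so watch m/z 113 fall in negative mode.

4. Remove TFA from the sample too, with a longer trap wash or exchange into ammonium acetate.

Adducts should be strongest on low charge states and coelute exactly. If the proportion is constant across charge states and survives these steps, peptide map it for a covalent addition, such as an extra asparagine or two glycines (+114.04 Da, versus +113.99 for TFA).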